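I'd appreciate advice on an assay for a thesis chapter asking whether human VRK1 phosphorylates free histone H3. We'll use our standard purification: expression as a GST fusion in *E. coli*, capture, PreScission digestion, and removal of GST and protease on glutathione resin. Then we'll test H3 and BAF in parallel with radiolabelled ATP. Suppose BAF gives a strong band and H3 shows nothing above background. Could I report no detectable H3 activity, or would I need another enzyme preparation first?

Yes, you could report that, and the preparation you describe is the right one.

Extra enzyme work is needed when someone wants to credit a kinase with a new substrate while GST is still attached. Human GST-VRK1 radiolabels both BAF and free H3, but after GST removal the H3 signal is undetectable and the BAF signal is the same. Someone with only a fusion result therefore has to cleave or exchange the tag and compare the two forms on both proteins. Your purification already removes GST, and a strong BAF band would show that the resulting enzyme is active. The pattern you describe is the expected one.

Proceed as you would for any kinase assay.

1. Purify the enzyme as planned and look at it on your routine stained gel, which confirms that you have collected the cleaved protein.

2. Set up BAF and H3 reactions from one enzyme dilution, with the same buffer, ATP mix and incubation time. That makes BAF a fair activity control for the H3 reaction.

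3. Include each substrate without enzyme, so that you have a background against which to judge the bands.

4. Stain the assay gel before exposing it. Visible H3 shows that an empty position on the autoradiograph isn't due to missing protein.

5. Image both substrates together, and record concentrations, reaction time and exposure. Show the stain beside the autoradiograph in the chapter.

6. Name the substrate form and detection method in your conclusion. VRK1 without GST has weak activity on a short H3 peptide detected by antibody, so your statement should be about free H3 in this assay.

If the gel looks as you suppose, write that untagged VRK1 phosphorylated BAF but gave no detectable radiolabelling of free H3 under these conditions, and finish the chapter with the enzyme you have.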